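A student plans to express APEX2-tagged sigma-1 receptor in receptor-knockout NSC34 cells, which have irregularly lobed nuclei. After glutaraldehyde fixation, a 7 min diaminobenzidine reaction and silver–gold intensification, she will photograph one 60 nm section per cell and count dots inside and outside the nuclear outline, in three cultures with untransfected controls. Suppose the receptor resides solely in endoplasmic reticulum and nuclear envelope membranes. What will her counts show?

Let's follow one receptor molecule. It is inserted into the endoplasmic reticulum and diffuses through that membrane, which is continuous with the nuclear envelope. In a lobed nucleus, the envelope dives inward as clefts and narrow tubes, so our receptor can travel deep into the nuclear territory without ever leaving its membrane or entering the nucleoplasm.

Then glutaraldehyde arrives and crosslinks it in place within seconds to minutes. During the 7 min reaction, its tag builds diaminobenzidine polymer, which silver and gold turn into dots. Could that product wander into the nucleus? The polymer is insoluble and membranes restrain it, so we expect a spread of roughly tens of nanometres. That blurs an edge, but cannot populate the nuclear interior.

Now we cut a 60 nm slice through a nucleus around ten micrometres across. If we catch a fold at its mouth, we see an indentation and trace around it. If we cut it further along, its connection to the surface lies in another section, and we see an island surrounded by chromatin. Cut obliquely, its membranes may be hard to recognise, especially under metal deposits. Our receptor is now scored as inside. With irregularly lobed nuclei, this should happen in an appreciable share of sections, and because untransfected cells have no tag in their folds, subtracting their background won't remove it.

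So we expect most dots outside or along the outline, but also a reproducible, above-control count inside it, grouped in clusters, rings or short lines, even with no nucleoplasmic receptor. The size of that fraction depends on how folded the nuclei are. She should score dots associated with internal membrane profiles separately and follow examples through serial sections or tomography to their connection with the envelope. Nucleoplasm clear of those folds should sit at background.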